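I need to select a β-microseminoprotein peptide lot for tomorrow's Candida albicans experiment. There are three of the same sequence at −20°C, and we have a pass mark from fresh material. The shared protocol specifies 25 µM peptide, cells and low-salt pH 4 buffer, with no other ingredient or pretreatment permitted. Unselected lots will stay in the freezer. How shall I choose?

I'll be judging stored material by its performance, and an inhibitor riding on a sample can pass for permanent damage. These peptides can go quiet in storage, probably from trace calcium, so I would try equimolar EDTA against an EDTA-only control before pronouncing one dead.

But that confusion matters only when recoverable activity is of use to me. Tomorrow's protocol allows nothing that would recover it. A masked lot would serve as poorly as a degraded one, and I'm discarding neither.

The ordinary comparison therefore measures just what I need. I'll incubate about 10,000 cells with each lot or with buffer alone, in replicate, for four hours at 37°C, then plate them and choose a lot that clears the mark.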